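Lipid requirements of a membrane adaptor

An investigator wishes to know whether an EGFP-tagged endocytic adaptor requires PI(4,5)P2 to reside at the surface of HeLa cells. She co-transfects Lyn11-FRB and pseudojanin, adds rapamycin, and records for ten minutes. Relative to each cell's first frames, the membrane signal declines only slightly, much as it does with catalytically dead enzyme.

These recordings cannot yet establish lipid independence. The Lyn11-FRB anchor may have displaced much of the adaptor beforehand. Both groups would share that loss, and normalization would erase it.

First image untreated cells expressing adaptor alone, adaptor plus anchor, and all components, keeping expression, total DNA and timing equal and omitting lipid reporters. Compare unnormalized L = 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities. Measure free EGFP separately, because even full release leaves a normalized signal of 100 × L(EGFP)/L(baseline).

Next, replace the recruitment system with constitutively active 5-phosphatase IV for roughly 14 hours, using inactive enzyme and adaptor alone as controls. Parallel wells should show a released PI(4,5)P2 reporter and a retained phosphatidylserine reporter. Adaptor loss confined to the active enzyme supports lipid dependence, though possibly an indirect one.

How widely anchor interference occurs is unknown. Where the baseline proves unaffected and comfortably exceeds that of EGFP, the original recordings stand as a test of short-term retention.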